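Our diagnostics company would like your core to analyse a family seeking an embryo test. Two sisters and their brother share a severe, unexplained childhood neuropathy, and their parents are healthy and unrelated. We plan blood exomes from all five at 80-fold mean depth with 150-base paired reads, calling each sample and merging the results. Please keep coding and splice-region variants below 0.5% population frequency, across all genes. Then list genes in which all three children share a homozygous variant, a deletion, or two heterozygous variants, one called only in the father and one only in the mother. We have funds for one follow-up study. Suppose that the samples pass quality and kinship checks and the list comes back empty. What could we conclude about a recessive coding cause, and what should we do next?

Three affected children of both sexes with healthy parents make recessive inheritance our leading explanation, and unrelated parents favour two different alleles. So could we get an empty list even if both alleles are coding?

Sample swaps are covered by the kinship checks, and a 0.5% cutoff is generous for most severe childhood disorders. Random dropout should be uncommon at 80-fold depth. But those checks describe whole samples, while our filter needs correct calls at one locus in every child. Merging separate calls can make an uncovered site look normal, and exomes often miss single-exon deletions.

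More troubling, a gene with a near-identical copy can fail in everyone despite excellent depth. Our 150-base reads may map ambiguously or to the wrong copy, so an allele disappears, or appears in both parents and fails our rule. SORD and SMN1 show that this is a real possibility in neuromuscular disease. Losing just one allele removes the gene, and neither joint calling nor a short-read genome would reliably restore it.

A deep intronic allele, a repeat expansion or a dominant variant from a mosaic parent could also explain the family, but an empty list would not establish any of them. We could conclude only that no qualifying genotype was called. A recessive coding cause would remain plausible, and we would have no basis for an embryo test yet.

Before paying for new data, have we counted every call that the filter depends on? It also needs the father's allele called in him and the mother's in her. If either is reported as missing or wrongly as reference, the gene vanishes although all three children show both variants. Whole-sample checks would not notice, and testing this needs no new sequencing.

So we should first select on the children alone, listing all genes where they share two rare heterozygous coding or splice-region variants, and use the parents afterwards to rank and phase. A variant called in neither parent stays in. Three identical new mutations are implausible, which leaves a missed carrier, mosaicism or a shared artefact.

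To separate those, we should open the parents' reads at each such site, even where the reference call looks confident, comparing alternate reads, depth and strand balance with the children's. The funds then go to validating any credible pair, starting with Sanger sequencing of all five, or to long-read genomes if nothing holds up. We cannot promise that this finds the gene, but it is clearly the right first step, and embryo testing must await an established cause.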